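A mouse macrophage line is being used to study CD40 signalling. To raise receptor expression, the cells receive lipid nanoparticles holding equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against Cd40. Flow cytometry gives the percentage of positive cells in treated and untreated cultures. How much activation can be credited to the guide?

The equal share of MPH stands out, because excess MPH can activate promoters without targeting. At MPH dose m, the positive percentage is P(m) = U + B(m) + S(m), summing untreated baseline, guide-independent background and specific activation. Subtracting U leaves background included. A scrambled MS2-loop guide measures U + B(m), so S(m) equals targeting minus scrambled.

Therefore vary only MPH, testing both guides at every dose, around a provisional dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. Keep the smallest m giving nearly maximal S with B near zero.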